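In some leukaemia lines, the "inactive" compound PIR3.5 can kill more cells than the kinase inhibitor for which it serves as a control. The reason is unknown. Subtract that death as background, and the inhibitor's own killing disappears.

In narcoleptic mice, a brainstem cannula plus a vehicle infusion can almost eliminate the attacks under study, with stress a possible cause. A drug that suppresses attacks would look useless beside a control that already has so few.

Both controls travel in the treatment's direction and so conceal its effect.

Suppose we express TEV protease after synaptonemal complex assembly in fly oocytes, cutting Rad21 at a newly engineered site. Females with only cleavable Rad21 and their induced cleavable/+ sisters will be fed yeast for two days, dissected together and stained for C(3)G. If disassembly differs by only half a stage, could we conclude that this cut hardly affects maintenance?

We could not yet, because our baseline, like the control compound and the cannula, may be active. The sisters lose cohesin already built into their chromosomes, which may break attachments needing several intact complexes. Any advance in their timing comes straight off our estimate.

Although null/+ flies are normal, induced engineered/+ flies can show about half the full phenotype. This isn't seen consistently across labs, so check each stock as follows.

1. Keep the protease transgene heterozygous in the parent, and use protease-free siblings of matching Rad21 genotype as negative controls.
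2. Confirm normal assembly, and check that these controls agree with uninduced null/+ flies and with wild-type flies expressing protease.
3. In about 30 ovarioles per genotype, record when C(3)G becomes nucleoplasmic, leaving only dots on chromatin.
4. Treat induced heterozygotes as a partial-loss group, and compare each induced group with its own uncut control by Mann-Whitney test.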